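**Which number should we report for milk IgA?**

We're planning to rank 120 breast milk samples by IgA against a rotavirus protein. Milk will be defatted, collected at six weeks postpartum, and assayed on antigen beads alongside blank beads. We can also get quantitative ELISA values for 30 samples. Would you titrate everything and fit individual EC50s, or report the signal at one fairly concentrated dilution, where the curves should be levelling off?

**Best answer**

Your choice turns on whether "levelling off" means reaching the same level. When responses have separate ceilings, a midpoint only tells you where each falls to half of itself, so a feeble response and a huge one can tie. In your study, mothers whose milk gives low plateaus would be ranked too high.

That can happen with plasma in bead assays. Plateaus can span orders of magnitude, and one near-plateau reading can agree with an independent assay far better than EC50. No cause has been established, and milk IgA may behave differently, so I'd favour your second option subject to a pilot.

Titrate 30 samples covering weak to strong responses and overlay them without normalising. If heights vary widely, choose a dilution with near-maximal signal and tight replicates, and calculate log(antigen/blank). The plasma starting point of 1/100 may not suit milk. Compare this readout, EC50 and background-subtracted curve area with the ELISA by Spearman correlation. If the single dilution keeps up with the area and beats EC50, use it for all 120.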